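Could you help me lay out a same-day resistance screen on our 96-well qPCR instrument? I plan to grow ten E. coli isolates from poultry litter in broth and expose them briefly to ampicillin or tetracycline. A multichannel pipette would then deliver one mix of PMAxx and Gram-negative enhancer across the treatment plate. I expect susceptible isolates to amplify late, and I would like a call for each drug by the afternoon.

A late Ct tells you that dye reached the DNA, and whether it gets there depends on the antibiotic and enhancer together. With enhancer, ampicillin-resistant E. coli can read like heat-killed cells after exposure. Without it, tetracycline-susceptible cells can keep their signal and pass as resistant. You therefore need two dye mixes. Reading by qPCR offers no protection, because the error precedes amplification.

1. Give each drug its own block of wells. In both blocks, on every run, expose a known resistant strain and a susceptible one, such as ATCC 25922. Add live, heat-killed and no-template controls too, but remember that these can all pass with the wrong mix.
2. Adjust cultures to about 10^7 CFU/mL. Add an equal volume of drug to reach 16 µg/mL ampicillin or 8 µg/mL tetracycline, and hold for 30 minutes at 37°C.
3. Divide each sample into dye and no-dye portions.
4. Bring the dye portions to 25 µM PMAxx. Use dye alone in the ampicillin block, and include 1× enhancer in the tetracycline block.
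5. Allow 10 minutes in the dark, followed by 10 minutes of illumination on ice.
6. Extract, amplify and calculate ΔCt = Ct with dye − Ct without dye.
7. Read the controls first. The exposed resistant strain should resemble the live control, and the exposed susceptible strain should give a clearly larger ΔCt. Classify your isolates against those patterns.
8. If any control fails, record the affected results as indeterminate, repeat them and confirm by broth microdilution.

The two effects are established in broth for resistant strain 22-4183 and ATCC 25922, and could vary among your isolates. Even with the right mixes, expect roughly one call in eight to differ from earlier microdilution results, including false susceptibility, although isolate changes or reference errors may contribute. Set up the two blocks and report the afternoon's calls as presumptive.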